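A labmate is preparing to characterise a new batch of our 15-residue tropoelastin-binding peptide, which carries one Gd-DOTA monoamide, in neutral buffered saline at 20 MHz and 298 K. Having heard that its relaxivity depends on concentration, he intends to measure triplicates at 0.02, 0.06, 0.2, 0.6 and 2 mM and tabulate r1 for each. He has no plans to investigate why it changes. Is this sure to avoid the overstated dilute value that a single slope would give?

Yes, provided the measurements are sound. In these conditions the probe's r1 roughly doubles across his range, and a single slope lands near the high end. Calculating each value separately keeps the concentrated samples from inflating the dilute result. The rise is probably due to the peptide associating with itself, but his table is valid without settling that.

He should use r1 = [1/T1(sample) − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd, based on a Gd assay of the stock. I would add replicate buffer blanks, because at 0.02 mM an error of 1% in the rates costs about 5% in r1, and a biased blank can imitate a trend. I would also add matching dilutions of plain Gd-DOTA. Those should give a constant r1, and if they drift with the probe he needs to revisit his blank or dilutions.

The table will describe saline at this field and temperature, so serum or 37 °C would need fresh measurements. With the two controls added, he should go ahead and quote every r1 with its concentration.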